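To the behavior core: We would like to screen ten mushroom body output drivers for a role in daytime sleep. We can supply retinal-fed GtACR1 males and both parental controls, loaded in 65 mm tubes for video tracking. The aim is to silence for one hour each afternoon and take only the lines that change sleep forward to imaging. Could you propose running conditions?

Thanks for the outline. Since negative lines will be dropped for good, a lot hangs on the level at which the manipulation is applied.

Screens often use the top level in the belief that it catches everything. Yet when the target sits in a neural network, a modest disturbance sometimes reveals an effect that a large one misses.

Your disturbance is set by green light, and GtACR1 phenotypes in mushroom body outputs can be present at low doses and absent at the highest. This is unexplained, and known from only a little work on learning, so it needs checking for sleep. A screen at maximum alone might throw away your best candidates, however many flies we ran.

We propose four intensities for every driver: 1, 5, 20 and 100 percent. The top one stays because some neurons give good phenotypes there. Please send enough parental controls for all four, as light itself affects sleep. We will keep timing constant, measure irradiance inside a tube, and check waking movement so that motor impairment isn't scored as sleep. You will receive the difference from controls at each dose, corrected for multiple comparisons, and a genotype-by-dose test. We will retest hits in fresh flies at their effective dose, and score no line as negative until its dimmer conditions are in.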